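Can replicates agree and still mislead? Fly larvae reliably remain on food containing Erwinia bacteria when it sits on plain agar, although they leave it on nutrient agar. The bacteria probably need fresh nutrients to become repellent, and extra plain plates merely repeat the apparent indifference.

Similarly, nematodes given high doses of auxin from ethanol stocks, to remove a tagged protein, get a thinner lawn of bacterial food. The reason is unknown, but every treated plate may mix underfeeding with protein loss. In each design, all replicates share the same doubtful nutrition.

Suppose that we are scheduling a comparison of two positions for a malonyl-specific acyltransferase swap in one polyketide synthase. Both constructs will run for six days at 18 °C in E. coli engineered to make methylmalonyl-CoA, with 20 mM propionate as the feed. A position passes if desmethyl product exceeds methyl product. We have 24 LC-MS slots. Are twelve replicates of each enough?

Here too, every culture depends on one unverified supply, and repetition cannot average away a shortage common to all. The scarce item is malonyl-CoA. Propionate-fed cells hold so little that a malonyl-specific hybrid can make mostly methyl product, so both positions could fail with impressively small error bars.

Spend the slots on varying supply. Changing the medium is insufficient here, because the host also needs MatC to import malonate and MatB to activate it. Schedule that strain construction first. Then run each construct in triplicate with and without matBC, each with and without 20 mM neutralised sodium malonate, keeping propionate throughout. Genes and feed together can raise the desmethyl:methyl ratio over a hundredfold. Check that desmethyl titre itself increases, and apply the pass mark only to cultures given both.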